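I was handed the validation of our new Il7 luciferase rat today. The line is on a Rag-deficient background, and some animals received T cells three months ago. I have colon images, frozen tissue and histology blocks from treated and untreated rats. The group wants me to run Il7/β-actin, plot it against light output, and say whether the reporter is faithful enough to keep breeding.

A quick correlation could make me reject a good reporter. In lymphopenic mice, restoring T cells can dim the intestine while raising colonic Il7/β-actin. The cells use up surplus IL-7, and the overgrown epithelium recedes, taking its light with it. qPCR mostly misses that shrinkage because the reference RNA goes too. What it picks up is higher expression in the remaining cells, apparently freed from repression through the IL-7 receptor.

If rats behave similarly, a faithful reporter could give me a negative slope. Even the mouse results vary between labs, though, so I need to test this here.

I will cut the blocks and estimate epithelial number from cells per crypt. Then I will express each colon's light and cell count relative to the untreated means, divide the first by the second, and plot that against qPCR. I will also look for infiltrates, since leukocyte RNA could pull the ratio down.

Agreement after that division would support keeping the line. If they still disagree, I will compare luciferase and Il7 transcripts in sorted epithelium before blaming the construct.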